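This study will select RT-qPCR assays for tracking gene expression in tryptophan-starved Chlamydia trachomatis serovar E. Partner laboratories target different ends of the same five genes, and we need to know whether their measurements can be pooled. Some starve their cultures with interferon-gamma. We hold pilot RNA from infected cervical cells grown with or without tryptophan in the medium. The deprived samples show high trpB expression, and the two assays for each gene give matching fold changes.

Pooling will not be approved from the pilot. Omitting tryptophan can strongly induce trpRBA without causing polarity, the selective loss of RNA downstream of tryptophan codons. Assays that agree in those samples could therefore diverge under interferon-gamma.

We will compare four conditions: complete medium, tryptophan-free medium plus vehicle, tryptophan-free medium plus 120 µM indolmycin, and titrated interferon-gamma. Indolmycin exposure will initially span hours 8 to 28 of infection. The outcome will be the change from controls in 2^(Ct5′ − Ct3′), measured with primers of 95–105% efficiency.

A treatment will count as a valid challenge only if it lowers a polarity control relative to fed cultures. We will measure both ytgD:ytgA and the ratio within ytgCR, because operon-wide loss does not ensure loss inside a gene. Induction of trpB will not qualify a treatment. Similarly spaced groEL_1 and ompA amplicons will assess specificity.

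Assays will be pooled only if they agree under valid challenges. These controls rest on sparse evidence from serovar L2, so if they do not respond in serovar E, we will report the question as unresolved.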